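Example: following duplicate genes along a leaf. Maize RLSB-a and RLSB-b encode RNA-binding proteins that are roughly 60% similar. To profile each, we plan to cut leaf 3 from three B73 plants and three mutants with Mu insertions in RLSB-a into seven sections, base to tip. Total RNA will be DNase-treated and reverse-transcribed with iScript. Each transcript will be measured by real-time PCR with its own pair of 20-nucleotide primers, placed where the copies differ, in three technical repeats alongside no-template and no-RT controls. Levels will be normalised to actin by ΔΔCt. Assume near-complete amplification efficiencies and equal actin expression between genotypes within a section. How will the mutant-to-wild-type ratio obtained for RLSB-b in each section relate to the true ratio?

With duplicate genes, the first question is whether the primers for one copy also amplify the other. If the RLSB-b pair picked up RLSB-a, loss of RLSB-a transcript in the mutant could masquerade as a fall in RLSB-b. That would require both primers to anneal and extend on the wrong template. Proteins only about 60% similar imply substantially different coding sequences, and these primers are deliberately placed where the copies differ. Each 20-mer should therefore have several mismatches, very roughly six to eight, which makes appreciable cross-amplification implausible at a normal annealing temperature.

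The remaining requirements for ΔΔCt are met, since efficiencies are close to 100% and actin is equal between genotypes within each section. Any change in actin from base to tip cancels when matching sections are compared. The measured ratio, 2^(−ΔΔCt), should thus match the true RLSB-b ratio in each section, within ordinary PCR and plant-to-plant scatter. Unchanged expression will read about 1, and a true halving will read about 0.5.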